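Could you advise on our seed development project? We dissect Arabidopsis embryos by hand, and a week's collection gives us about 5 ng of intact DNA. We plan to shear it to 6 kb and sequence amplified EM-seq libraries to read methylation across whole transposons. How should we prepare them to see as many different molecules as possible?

Change the denaturation to about 67% formamide at 80 °C. The customary 20% at 85 °C yields less library, probably because heat breaks long strands that PCR then cannot amplify. Collect all your protected DNA in 6.6 µL, add 13.4 µL formamide, heat for 10 minutes and chill promptly. Proceed directly to the 100 µL deamination, because APOBEC tolerates the carryover. Support for this is limited and comes from human DNA, so first split one sample between both conditions, checking yield at equal cycles, duplicates at equal depth and spike-in conversion.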